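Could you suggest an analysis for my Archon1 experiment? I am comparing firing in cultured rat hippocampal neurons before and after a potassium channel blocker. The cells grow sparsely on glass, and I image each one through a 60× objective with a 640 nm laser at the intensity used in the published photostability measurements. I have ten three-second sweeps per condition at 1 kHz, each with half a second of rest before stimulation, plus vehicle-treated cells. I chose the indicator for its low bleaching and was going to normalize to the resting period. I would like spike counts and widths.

Your normalization is appropriate. Archon1's published stability becomes a poor guide when a lamp or LED excites it weakly and the signal is averaged across tissue. Such recordings can fade by several percent in a few seconds, perhaps through their autofluorescence. You are measuring individual neurons under strong red laser light, as in the published work, so you can reasonably expect little bleaching within a sweep and proceed in the ordinary way.

1. Look through each movie for movement or loss of focus, and apply the same exclusion rules to drug and vehicle recordings.

2. Outline the cell body and average its pixels in every frame. Subtract the mean of a nearby cell-free area to remove camera offset and stray light.

3. Define F_rest as the mean over the half second before stimulation, leaving out any spontaneous spikes. Convert each sweep to ΔF/F = (F − F_rest) / F_rest.

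4. Estimate noise from the same resting period. Detect spikes on a high-pass-filtered copy with a fixed threshold, such as five times that copy's resting standard deviation, and inspect a sample of the detections.

5. Count spikes within the same stimulation window in every sweep. Measure their full width at half maximum on the unfiltered ΔF/F trace, interpolating between frames. At 1 kHz, each spike spans only a few frames, so average over many spikes and be cautious about very small width changes.

6. Average the ten sweeps' measurements to obtain one count and one width per neuron per condition. Calculate each neuron's change after treatment, and compare those changes between blocker and vehicle, accounting for cells that share a culture preparation.

The recordings you already have are sufficient for this analysis, and nothing in your description calls for a separate investigation of drift.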